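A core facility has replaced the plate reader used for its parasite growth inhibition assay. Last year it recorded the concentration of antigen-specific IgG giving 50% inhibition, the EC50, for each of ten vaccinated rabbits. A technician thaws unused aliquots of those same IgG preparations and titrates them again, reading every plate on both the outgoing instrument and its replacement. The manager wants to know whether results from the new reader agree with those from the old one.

Question 1. When does relying on stored IgG require adding a freshly immunized comparator group?

Answer. One is needed when judging a vaccine given to a later cohort, because antibody potency per microgram can vary between cohorts, and retesting preserves that difference.

Question 2. Could that variation affect this comparison?

Answer. It could not, because both instruments measure the same preparations from the same rabbits.

Question 3. How should the technician proceed?

Answer. She should use the stored aliquots as planned, calculate each sample's new-to-old reader EC50 ratio, and check those ratios against the facility's acceptance limits.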